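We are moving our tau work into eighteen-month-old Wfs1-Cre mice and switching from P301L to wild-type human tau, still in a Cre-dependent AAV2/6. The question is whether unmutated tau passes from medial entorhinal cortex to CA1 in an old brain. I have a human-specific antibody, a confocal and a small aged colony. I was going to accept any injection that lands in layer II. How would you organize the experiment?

Landing in layer II is too loose a criterion, because depth changes the destination even in Wfs1-Cre mice. With P301L tau at AP −4.85 and ML +3.45 mm, DV −3.3 mm directs spread to CA1, whereas DV −3.7 mm directs it to the dentate gyrus with weaker CA1 labeling. A deep injection could make you conclude that wild-type tau reaches CA1 poorly.

1. Take DV −3.3 mm as your provisional target. The reference conditions are 700 nl at about 3 × 10^11 genome copies per ml, examined after four weeks. The depth effect is thinly documented, and your age group and construct need their own check.

2. Spend a few aged mice on calibration. Inject a Cre-dependent reporter at each depth in separate animals, and co-stain for Wfs1 and reelin. Adopt the depth that labels axons in CA1 stratum lacunosum while largely sparing the dentate molecular layer.

3. Reconstruct the center and ventral extent of every tau injection. Have placement classified by someone who cannot see the hippocampal result, and never combine dorsal and ventral cases.

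4. Cut serial sagittal sections from about 0.9 to 3.2 mm lateral. In both CA1 and dentate, count cell bodies with at least twice the human tau signal of negative neurons in that image, and divide each count by subfield area.

5. Calculate CA1 density minus dentate density for each mouse. If wild-type tau follows the same routes, this should be positive after dorsal placement and, less certainly, negative after ventral placement.

6. Test whether the signal represents transfer. Tau should remain mostly entorhinal in mice collected at one week. Because CA1 expresses Wfs1, stray vector could produce tau there directly, so run in situ hybridization for the transgene. The dentate lacks Wfs1, so tau in its cell bodies supports transfer.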